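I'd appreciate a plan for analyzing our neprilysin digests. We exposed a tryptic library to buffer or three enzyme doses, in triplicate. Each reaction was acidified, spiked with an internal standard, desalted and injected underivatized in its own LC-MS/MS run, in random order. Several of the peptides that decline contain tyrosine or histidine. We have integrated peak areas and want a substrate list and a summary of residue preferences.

You can use the standard depletion analysis on all your well-identified peptides. Those containing Tyr, His or Cys become suspect when reactions are labeled with separate TMAB-NHS preparations, whose impurities can iodinate or cyanylate them unevenly. Your samples were injected underivatized and never met those reagents. Removing such peptides would only throw away useful information.

Begin by searching with nontryptic ends allowed so that you capture cleavage products, and check the charges and fragment assignments. Align the runs, scale the areas to your internal standard, and make sure the triplicates agree.

Next, work out the fraction consumed, which is 1 − mean enzyme area / mean buffer area. Reasonable working categories at the largest dose are 60% and above for good substrates and 20–60% for weak ones. Accept a call when the lower doses support the trend.

Finally, match the growing fragments to their parents to locate each cut. Compare the residues around those sites with their frequency in the library, counting tyrosine and histidine just like any other residue.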